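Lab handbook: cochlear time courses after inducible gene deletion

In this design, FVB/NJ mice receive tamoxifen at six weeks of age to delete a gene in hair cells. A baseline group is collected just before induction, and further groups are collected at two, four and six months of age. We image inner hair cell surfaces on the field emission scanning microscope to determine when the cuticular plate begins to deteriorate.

Most people would first compare every time point with the baseline. However, normal FVB/NJ plates can become enlarged and knobbed by about four months, so that comparison can produce a convincing but false onset of disease.

1. Collect tamoxifen-treated littermates that retain the gene at every time point. This matters most, because time since deletion and age advance together. Good hearing is no substitute for these controls.
2. Match cochlear position and stage tilt, and log plate area and knobs separately. Location and perspective both affect apparent shape.
3. Define abnormality from each age's controls. The timing of the normal change is uncertain and rests on one colony, so confirm it in ours.
4. Cut radial sections for transmission EM wherever the groups look alike or bulges are doubtful. An aged plate remains dense and homogeneous even when it overhangs a neighbor, while a diseased one may be interrupted or displaced.
5. Report onset as the earliest sampled age at which deleted mice differ from their own controls, since both groups have aged equally.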